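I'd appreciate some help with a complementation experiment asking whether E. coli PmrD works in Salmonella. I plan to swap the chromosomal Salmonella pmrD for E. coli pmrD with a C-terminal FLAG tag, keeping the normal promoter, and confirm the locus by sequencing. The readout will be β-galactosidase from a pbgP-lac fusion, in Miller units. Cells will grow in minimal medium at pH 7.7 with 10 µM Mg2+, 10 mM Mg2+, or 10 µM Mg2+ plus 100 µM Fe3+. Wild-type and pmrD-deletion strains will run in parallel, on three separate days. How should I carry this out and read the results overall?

I'll start with the magnesium budget. A 1:100 inoculum from 10 mM medium carries over 100 µM, ten times the intended low concentration, so I'd wash the cells twice in magnesium-free medium. At very roughly 30 million magnesium ions per cell, 10 µM supports about 200 million cells per millilitre. Depletion will therefore slow growth, but it also reinforces the intended PhoP signal. A few hours of growth comfortably exceeds the minutes needed for signalling and dilutes pre-existing β-galactosidase.

Ferric iron at 100 µM far exceeds its free solubility at pH 7.7. Still, this nominal dose ordinarily activates PmrB, and the deletion strain will show whether enough is available. I'd add it fresh and use matched medium blanks.

Could FLAG interfere? Eight residues on a protein of roughly 90 might, but that would only confuse a negative result. In that case, I'd blot for the protein and test an untagged allele.

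I'd proceed with washed cells grown for about four hours at 37 °C, harvesting at similar densities and keeping ONPG development linear. In low magnesium, I expect high activity in wild type, little in the deletion, and substantial restoration by E. coli pmrD. All three should be low in 10 mM magnesium. All three should be high with iron, which activates PmrB independently of PmrD. Rescue in low magnesium without added iron is thus the decisive result, showing that E. coli PmrD works with Salmonella PmrA/PmrB.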